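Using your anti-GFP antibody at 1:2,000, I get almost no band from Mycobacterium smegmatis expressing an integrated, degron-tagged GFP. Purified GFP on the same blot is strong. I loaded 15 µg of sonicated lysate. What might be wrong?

My best bet is that the degron is keeping GFP below your detection limit, especially with only one integrated copy. The strong purified GFP band shows that the antibody and detection work. The quickest test is to run your strain beside one expressing untagged GFP from the same promoter and site, with the parent as a negative control.

If only the untagged strain gives a good band, turnover is the cause. Load 40 to 50 µg, try the antibody at 1:1,000 overnight at 4 °C, and use a high-sensitivity substrate. If the degron is inducible, sample without triggering degradation.

If both are weak, suspect low expression or poor extraction. Check the cells for fluorescence first. Bright cells point to extraction, since mycobacteria resist sonication. Bead beat with 0.1 mm zirconia beads for four 30-second rounds, cooling on ice between them, add protease inhibitors, and heat promptly in SDS buffer. Check loading with Ponceau, and wash pellets well if you grow with ADC or OADC, because leftover albumin inflates the protein reading. If both strains are dark, verify the integration, promoter and reading frame.

Include 0.1, 1 and 10 ng of purified GFP to find your detection limit. If you still need more signal, immunoprecipitate from about 1 mg of lysate, or move to a weaker degron or stronger promoter.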